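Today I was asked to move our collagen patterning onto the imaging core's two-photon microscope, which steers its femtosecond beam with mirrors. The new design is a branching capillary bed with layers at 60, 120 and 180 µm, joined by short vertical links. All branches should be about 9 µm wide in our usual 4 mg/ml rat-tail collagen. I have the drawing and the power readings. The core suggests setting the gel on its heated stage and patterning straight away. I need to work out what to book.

The heated stage is convenient, but I should arrive with gels made the previous day. However the beam is steered, each branch is opened by a bubble, and the collagen has to stay put when that bubble goes. Straight after gelation it tends to close. I could finish the session with beautiful pictures of a gas-filled network and have nothing to perfuse by evening.

On day one, then, I only need the bench. I will apply aminosilane and then glutaraldehyde to the glass and PDMS to prevent detachment, cast the devices with some extras, and set them thermally. They will sit under buffer for about 24 hours.

On day two I need the microscope, first for calibration on the extras. Our old settings will not transfer directly, because power divided by speed only compares doses within the same optics. I will find the cavitation threshold and then the dose that leaves 9 µm once the gas is gone, separately at 60, 120 and 180 µm. The bottom layer will probably need more. I will test the vertical links too.

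Then I can write the bed. I should leave a two-hour gap for bubbles to clear, confirm that they have, and collect confocal reflectance cross-sections. Last comes perfusion with 0.5 µm fluorescent beads through every layer, while there are still no cells to obstruct them. If I find collapsed branches, the casting time is the first thing I will check, ahead of clogs or pump settings.

I cannot tell the core that a full day is the minimum, because that has not been established, and a stronger network is only the probable explanation. To justify less, I would have to pattern gels of different ages identically and see how early they dependably stay open and perfuse. For now, I am booking the day after casting.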